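Dear student,

An enzymologist naturally expects the standard neutral buffer to give every protease a fair hearing. Yet caspase-8 cuts the cell-death protein gasdermin E weakly there, and much better in mild acid. Nobody knows why, and the usual controls give no warning. A default is just one point in a range, and candidates need not peak together.

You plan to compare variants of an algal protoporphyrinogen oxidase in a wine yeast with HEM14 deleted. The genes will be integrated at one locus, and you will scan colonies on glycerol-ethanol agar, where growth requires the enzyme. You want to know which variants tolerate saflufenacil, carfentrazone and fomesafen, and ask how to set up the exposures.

You also have several agents whose preferences may differ, so whichever default you adopt could mute one of them. Read herbicides for proteases and agar for buffer. A muted herbicide would let sensitive variants appear tolerant.

With plant enzyme in laboratory yeast, saflufenacil inhibits better at pH 3, probably owing to uptake, and carfentrazone at pH 6. I suspect that yours will follow suit, but you must check. And whereas the enzymologist should match the pH inside the relevant cells, you need whichever pH makes the inhibitor effective.

Find that separately for each herbicide. Plate your wild-type construct at pH 3 and 6, with twofold series centred on 500 µM saflufenacil and 100 µM carfentrazone, plus matching solvent controls. Be ready for doses hundreds of times the enzyme IC50. Bring in the variants once wild type is all but stopped. Try fomesafen at both pH values too, but if wild type still grows at 500 µM, assess tolerance to it with purified enzyme.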